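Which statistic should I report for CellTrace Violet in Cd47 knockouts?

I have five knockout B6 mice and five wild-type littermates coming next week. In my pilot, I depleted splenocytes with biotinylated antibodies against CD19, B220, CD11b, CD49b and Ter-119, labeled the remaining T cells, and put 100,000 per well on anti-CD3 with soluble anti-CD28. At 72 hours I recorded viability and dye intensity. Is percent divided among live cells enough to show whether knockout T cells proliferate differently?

Your cocktail depends on CD49b, CD11b and B220 to catch NK cells, and immature ones can lack all three. CD47-deficient spleens are richer in those cells, so your knockout wells probably received fewer T cells. The stowaways also divide during stimulation, especially knockout ones, and a live gate scores them as responding T cells.

The main fix is to add CD3, CD4, CD8 and NK1.1 to your viability stain for all ten mice, both before labeling and at 72 hours. Use Fc block, and set the NK gate on unseparated spleen. DX5 would miss these cells.

On day zero, compare CD3−CD4−CD8−NK1.1+ cells as a percentage of live singlets. Divide your target by the CD3+ fraction, so that a preparation at 80% would need 125,000 cells per well. At harvest, report percent divided within NK1.1-negative CD4+ and CD8+ gates, since CD3 dims on activation.

How far carryover shifts the answer is not established, so compare your gated and ungated values. If a genotype difference remains, confirm it with sorted T cells from both groups.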